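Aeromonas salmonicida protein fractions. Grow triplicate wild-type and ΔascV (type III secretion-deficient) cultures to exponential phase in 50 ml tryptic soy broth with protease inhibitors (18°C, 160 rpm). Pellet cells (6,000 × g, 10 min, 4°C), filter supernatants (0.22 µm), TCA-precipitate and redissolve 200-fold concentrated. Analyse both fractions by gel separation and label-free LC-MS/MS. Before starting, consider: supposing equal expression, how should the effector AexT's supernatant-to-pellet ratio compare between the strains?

Your readout responds to AexT peptides however the protein reached the supernatant, so lysis could imitate secretion. If there were no secretion at all, AexT would partition like cytoplasmic proteins such as EF-Tu, with a similarly low ratio in both strains. To erase the contrast, leakage would have to rival active export, which is unlikely in exponential cultures that are gently pelleted and filtered. Those markers in your own data will show the background level.

The signal could also be hidden if the wild-type apparatus stayed shut in broth, since host contact and low calcium stimulate type III secretion. However, even modest export should stand out against a secretion-deficient mutant after 200-fold concentration and mass spectrometry. Growth at 18°C also avoids the warmer conditions that promote loss of the secretion genes. The medium is therefore more likely to affect the size of the difference than its direction.

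Expect the AexT supernatant-to-pellet ratio to be clearly higher in wild type. AscV is an essential part of the export gate, so the mutant should retain AexT in its pellet, with only traces outside. If it is undetected in the mutant supernatant, report the difference as a lower bound.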